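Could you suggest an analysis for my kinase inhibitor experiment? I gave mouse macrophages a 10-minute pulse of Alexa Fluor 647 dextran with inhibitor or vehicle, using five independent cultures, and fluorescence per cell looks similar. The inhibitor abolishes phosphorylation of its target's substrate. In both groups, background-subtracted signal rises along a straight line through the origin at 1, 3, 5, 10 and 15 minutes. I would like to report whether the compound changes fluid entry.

Most people would compare the 10-minute values directly, and here that is right. Such a pulse misleads when cells expel dextran within minutes and a drug slows exit along with entry, as latrunculin can. Appreciable exit would bend the control curve, but both your curves stay linear from the first minute to beyond your endpoint. Your signal therefore tracks entry.

Calculate the inhibitor-to-vehicle ratio for each culture, and report the geometric mean with its 95% confidence interval. A narrow interval around one supports the conclusion that this dose has little effect on entry.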